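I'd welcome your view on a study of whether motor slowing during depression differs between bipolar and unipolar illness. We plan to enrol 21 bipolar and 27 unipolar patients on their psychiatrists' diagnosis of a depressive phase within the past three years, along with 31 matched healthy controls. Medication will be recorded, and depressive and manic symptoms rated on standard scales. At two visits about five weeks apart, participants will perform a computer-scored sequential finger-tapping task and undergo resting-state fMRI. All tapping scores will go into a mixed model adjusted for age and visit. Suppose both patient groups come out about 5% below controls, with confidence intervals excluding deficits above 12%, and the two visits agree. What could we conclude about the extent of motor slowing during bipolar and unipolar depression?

You could conclude little about slowing during depression, only that patients with a depressive phase in the past three years average about 5% slower.

Episodes usually last months, so many participants could be remitted at testing, and some bipolar patients hypomanic or mixed. If only a quarter were depressed and 20% slower, with the rest unimpaired, you would get your 5%. The 12% limit therefore doesn't apply to depression itself, and agreement between visits doesn't remove that dilution. Different proportions of depressed patients could also hide a bipolar–unipolar difference.

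Require a current depressive episode at enrolment, and use your ratings to restrict the main analysis to depressed visits without mixed features.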